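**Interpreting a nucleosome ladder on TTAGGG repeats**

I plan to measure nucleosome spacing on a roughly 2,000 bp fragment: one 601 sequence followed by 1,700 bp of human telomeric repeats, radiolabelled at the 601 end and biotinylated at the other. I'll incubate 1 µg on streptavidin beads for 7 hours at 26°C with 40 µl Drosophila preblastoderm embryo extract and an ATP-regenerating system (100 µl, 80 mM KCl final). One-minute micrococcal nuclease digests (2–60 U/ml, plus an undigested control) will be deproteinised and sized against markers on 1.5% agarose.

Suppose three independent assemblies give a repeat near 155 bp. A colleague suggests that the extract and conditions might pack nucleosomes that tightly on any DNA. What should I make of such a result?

Your colleague's concern has a real basis, because spacing in this extract is set by ATP-dependent remodellers and shifts with salt, histone loading and linker histone. Preblastoderm extract also has very little canonical H1, which favours shorter repeats. To explain your result, though, those conditions would have to drive ordinary DNA to 155 bp, leaving only about 8 bp of linker. With ATP and around 80 mM KCl, this system normally gives roughly 175–190 bp, and nothing in your recipe suggests unusually tight packing. A gap of 20 bp or more per nucleosome grows to at least 100 bp over five rungs, which your gel will resolve.

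The digest could also mislead, since micrococcal nuclease trims fragments and has sequence preferences. With an end label, each band reports the distance from the 601 end to a cut linker, so the flanking DNA and trimming mainly add an offset. Taking the slope of fragment size against rung number in the lighter digests largely removes it. Preferred cleavage within TTAGGG recurs every 6 bp and cannot by itself generate a 155 bp ladder. The single 601 anchors the first nucleosome but does not dictate the spacing of the next ten.

I would read the result as showing that telomeric DNA assembles into unusually closely spaced nucleosomes in this system, consistent with the short repeat of vertebrate telomeric chromatin. Assembling 601 plus a similar length of non-telomeric DNA in the same extract would put a number on the difference and answer your colleague directly, and I expect it to give a clearly longer repeat. Report the 155 bp as an average spacing in vitro, since the ladder does not imply that every telomeric nucleosome occupies a fixed position.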